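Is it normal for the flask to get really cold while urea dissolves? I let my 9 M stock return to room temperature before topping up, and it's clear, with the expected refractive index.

Yes, that's normal. Urea absorbs heat as it dissolves, and at 9 M the flask gets cold enough to sweat. You topped up at the right point, and the refractive index confirms the concentration, so it's ready to use.

- Use it within a day or so for protein work, because urea slowly forms cyanate, which carbamylates proteins. Freeze aliquots if you need it for longer.
- Keep today's stock capped at room temperature, since 9 M can crystallise in the fridge. Fully redissolve and mix any thawed aliquots.
- To speed up the next batch, stir it in a water bath at 25 to 30°C. Stronger heating accelerates cyanate formation.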